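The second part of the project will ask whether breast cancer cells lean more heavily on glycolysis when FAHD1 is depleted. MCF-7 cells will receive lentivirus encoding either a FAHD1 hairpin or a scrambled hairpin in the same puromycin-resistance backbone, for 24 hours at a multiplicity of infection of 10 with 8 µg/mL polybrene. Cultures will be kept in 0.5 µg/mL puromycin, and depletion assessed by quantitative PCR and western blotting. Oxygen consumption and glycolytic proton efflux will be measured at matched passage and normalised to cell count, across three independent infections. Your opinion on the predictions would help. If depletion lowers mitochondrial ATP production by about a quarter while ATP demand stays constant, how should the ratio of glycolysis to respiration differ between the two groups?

Let's start with a budget of 100 units of ATP and assume, roughly, that control MCF-7 cells make 70 in mitochondria and 30 by glycolysis. Losing a quarter of the mitochondrial supply leaves 52.5, so glycolysis must rise to 47.5. The ratio moves from 0.43 to 0.90, about double. A starting mitochondrial share of 50% gives about 1.7-fold, and 80% gives about 2.7-fold.

Now suppose we got the wrong answer despite good-looking controls. Could infection, puromycin or the scrambled hairpin have shifted FAHD1 and distorted our baseline? Both groups share the backbone, viral dose and selection, so general effects should largely cancel. To erase the contrast, the scrambled hairpin would have to lower FAHD1 nearly as much as the targeted one. That is unlikely, and our PCR and blot would reveal the missing difference.

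What those checks cannot see is an off-target effect of the FAHD1 hairpin. It would need to alter energy metabolism substantially to mimic or cancel a twofold shift. That is possible with a single sequence, so a second hairpin or a rescue would strengthen the attribution, but nothing here gives us particular reason to expect it.

We could also be misled if respiratory carbon dioxide were counted as glycolytic acid, because its decline would mask some of the rise in lactate. Glycolytic proton efflux already subtracts that contribution, so the remaining error should be small beside the predicted change.

We should therefore expect a higher ratio of glycolysis to respiration in the depleted cells, roughly twice that of the scrambled controls, with lower oxygen consumption and higher glycolytic proton efflux per cell. If we use total oxygen consumption, the increase will be somewhat smaller, because proton leak and non-mitochondrial consumption need not fall along with ATP synthesis.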